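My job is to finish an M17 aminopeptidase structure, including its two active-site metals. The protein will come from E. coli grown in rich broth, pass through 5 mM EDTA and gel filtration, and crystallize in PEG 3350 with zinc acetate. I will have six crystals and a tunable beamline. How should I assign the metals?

Whatever name I type for those atoms, the program will never question it. A fit pays for a mistaken input by shifting whatever it is allowed to shift. I remember this from counting founder virus genomes with two colours: assume equal shares when they are unequal, and the scarcity of two-colour cells gets blamed on too few founders.

My equivalent of equal shares is "zinc, because I added zinc". A lighter metal would be disguised as low occupancy or a high B-factor, and I would deposit the wrong element.

Host manganese can in fact stay at both sites of this kind of enzyme through EDTA and zinc-only crystallization, though how often is unknown. It even gives a good anomalous peak near 1 Å. So I'll back-soak a crystal to remove free zinc and record its fluorescence, watching 5.90 keV for manganese and 8.64 keV for zinc. Then I'll collect on it at 0.98 and 1.305 Å, across the zinc edge. Collapsing peaks mean zinc, whereas growing peaks with manganese emission support manganese. Final refinement waits for that answer.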